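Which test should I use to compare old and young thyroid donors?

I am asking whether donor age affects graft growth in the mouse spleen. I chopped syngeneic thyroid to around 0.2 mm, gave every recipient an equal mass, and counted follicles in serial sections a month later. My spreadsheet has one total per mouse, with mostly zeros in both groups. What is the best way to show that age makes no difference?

Concluding that age is irrelevant could mistake failed grafting for biology. Thyroid chopped to 0.2 mm tends to disappear from the spleen, which would hide any age effect. Blood flow returns within about two days, so cutting injury probably outweighs the oxygen advantage of tiny pieces.

Repeat at equal mass with 0.7 mm fragments and a 20G needle. They will squash through the slightly smaller opening. Drop to 0.5 mm and 23G if bleeding occurs. Reports from different labs conflict, so first verify that young donor tissue survives this way, and then compare ages.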